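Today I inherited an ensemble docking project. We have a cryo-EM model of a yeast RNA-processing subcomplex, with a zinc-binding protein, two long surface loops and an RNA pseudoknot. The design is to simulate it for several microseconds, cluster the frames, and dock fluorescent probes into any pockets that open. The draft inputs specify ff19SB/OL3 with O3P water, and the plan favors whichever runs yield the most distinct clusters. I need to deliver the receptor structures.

Choosing by cluster count would reward a complex for falling apart. With ff19SB/OL3, polarizable O3P can disorganize protein within hundreds of nanoseconds, and the resulting gaps would look like pockets. I'll generate the ensemble in fixed-charge water. Even OPC needs a comparison, since it can open interfaces and intricate RNA folds on my timescale.

First I'll mark the vulnerable parts: both loops, the termini, the zinc site and the pseudoknot. Then I'll prepare the whole complex twice, as ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, each with its own ion parameters. I'll bond or restrain the zinc, which can escape even in OPC.

Each box gets at least 10 Å padding and 0.15 M salt. After minimization, I'll equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing except the zinc site. For OPC, I can use NPT at 310 K with 4 fs steps and hydrogen mass repartitioning.

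About four 500 ns replicas per setup come next. Passing that stage guarantees nothing later, so I'll follow interface and pseudoknot contacts through every extension.

Before clustering, I'll plot protein and RNA RMSD separately. A protein wandering broadly around 7 Å is a warning, while a narrow, shifted peak may be relaxation. I'll examine residue fluctuations, zinc distances and principal component loadings, then view each opening. I'll count interface hydrogen bonds both strictly (under 3.0 Å, over 135°) and loosely (under 3.5 Å, over 120°), comparing like with like, because the definition alone can double the count.

A pocket that appears only as contacts collapse in OPC gets flagged as suspect. If I need more conformations, I'll try enhanced sampling with fixed charges. AMOEBA is worth considering only if polarization proves essential, as it is roughly 75 times slower and can also destabilize loops.

These warnings rest on few systems, and an intact model can still be wrong, so I'll ask for solution data to check against.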